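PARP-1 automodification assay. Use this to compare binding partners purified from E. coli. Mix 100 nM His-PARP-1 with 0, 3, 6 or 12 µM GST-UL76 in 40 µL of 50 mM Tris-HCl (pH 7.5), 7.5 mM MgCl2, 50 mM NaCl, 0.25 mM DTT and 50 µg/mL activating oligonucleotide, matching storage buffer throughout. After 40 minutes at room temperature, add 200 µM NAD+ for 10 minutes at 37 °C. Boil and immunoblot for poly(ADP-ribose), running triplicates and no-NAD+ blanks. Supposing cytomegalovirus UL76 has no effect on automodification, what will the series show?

Let's imagine we got a convincing dose response from an inert partner, with clean blanks and matched buffer. The cause would have to arrive with the protein and act on the reaction itself, which a no-NAD+ blank cannot reveal. At the top dose we add roughly 30 µg of an E. coli preparation, so what comes with it?

One candidate is bacterial DNA, which could activate PARP-1 and make UL76 look stimulatory. That would matter greatly if activator were limiting. But 50 µg/mL of a short duplex is roughly several micromolar, against 100 nM enzyme. We have already supplied tens of times more DNA ends than PARP-1 can occupy, so extra DNA should add little.

We could also lose activator. A contaminating nuclease gets 40 minutes with magnesium, and a basic protein such as UL76 could bind some of the oligonucleotide. Either would mimic inhibition. Here the same excess protects us, because well over 90% would probably have to become unavailable before the signal fell much, and PARP-1 competes strongly for ends. That is possible with a dirty preparation or tight binding at 12 µM, but it is not what we would expect by default. If we saw a decline, we would check the incubated oligonucleotide on a gel and see whether adding more alongside the NAD+ restored activity.

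So, if UL76 has no effect, we expect a flat series. The 0, 3, 6 and 12 µM lanes should all show a similar poly(ADP-ribose) smear running upward from PARP-1 at about 116 kDa, with little or nothing in the no-NAD+ blanks. We should compare that region, since any polymer attached to the fusion protein would be a separate reaction. Any reproducible slope would call for the DNA checks and a similarly purified GST-only series before we credited it to UL76.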